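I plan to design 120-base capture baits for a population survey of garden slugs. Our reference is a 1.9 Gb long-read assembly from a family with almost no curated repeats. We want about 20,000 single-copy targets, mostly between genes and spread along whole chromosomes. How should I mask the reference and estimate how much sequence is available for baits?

Best answer: You will be defining usable sequence by a negative result, which is only as trustworthy as the test is broad. Anything in a form that the test cannot recognise lands in the negative pile. For instance, chemists identify galactose at the ends of sugar chains by whether an enzyme removes it. Some zebrafish egg chains end in two linked galactoses that resist the usual enzyme, and so are wrongly scored as lacking terminal galactose.

With RepeatModeler and RepeatMasker alone, your false negatives would be long satellite arrays. Those programs concentrate on interspersed elements and short tandem units, and can leave most tandem sequence unmasked. You would overestimate the available sequence and might spend baits on arrays.

Run both programs, then hardmask the interspersed hits in a copy and put it through standalone Tandem Repeats Finder. Start at a maximum period of 500, and move to 2000 if that adds appreciable coverage on a test chromosome. Merge all tandem and RepeatMasker intervals regardless of class label, since labels vary between pipelines. Subtract that union from the assembly length to estimate your candidate space, softmask the original with it, and have your bait software reject lowercase sequence.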